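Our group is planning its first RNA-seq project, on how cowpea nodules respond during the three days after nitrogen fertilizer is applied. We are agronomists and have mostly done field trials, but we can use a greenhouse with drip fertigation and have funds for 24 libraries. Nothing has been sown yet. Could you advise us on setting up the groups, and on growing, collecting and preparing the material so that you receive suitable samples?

I'd use two treatments, three harvests (6, 24 and 72 hours) and four replicates. Controls at every harvest let you separate the nitrogen response from daily rhythms and aging. If detecting small changes matters more than timing, use six replicates at 24 and 72 hours.

1. Sow one cultivar in 2 to 3 liter pots of washed sand and vermiculite, since soil supplies unpredictable nitrogen. Inoculate with a cowpea Bradyrhizobium strain and thin to two plants. Each pot provides one library. Sow about 12 spare pots.
2. Arrange four blocks, each containing all six combinations in random order. Fertigate with nitrogen-free solution, checking emitter output and the nitrate content of your water. Skip starter nitrogen too. Even 0.5 mM nitrate, which permits nodulation, can lower leghemoglobin transcripts in Lotus, so it might hide part of the response in cowpea.
3. At about four weeks, confirm on spares that nodules are pink inside. Drench with 10 mM potassium nitrate until it drains freely, then keep supplying it daily. Give controls potassium chloride to match the potassium. Use your field fertilizer instead if that is the real question, though urea's timing is less predictable.
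4. Keep each harvest within an hour, working block by block. Rinse the roots, pick 20 to 30 similarly sized crown nodules per pot without attached root, and freeze them in liquid nitrogen within five minutes. Rehearse first, fill a backup tube, and store at minus 80°C.
5. Grind the tissue frozen and extract 50 to 100 mg with a plant RNA kit and DNase, one block per batch. Aim for at least 1 µg at 50 ng/µL, with A260/280 near 2.0 and an RNA integrity number of 7 or more.
6. Ship on dry ice with a sheet listing treatment, block, harvest time and extraction batch. Plan on stranded poly(A) libraries with 20 to 30 million read pairs each. To include bacterial genes, choose plant and bacterial rRNA depletion and deeper sequencing.

Before paying for libraries, check by qPCR that leghemoglobin has fallen by 72 hours, which is cheap confirmation that the treatment worked.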